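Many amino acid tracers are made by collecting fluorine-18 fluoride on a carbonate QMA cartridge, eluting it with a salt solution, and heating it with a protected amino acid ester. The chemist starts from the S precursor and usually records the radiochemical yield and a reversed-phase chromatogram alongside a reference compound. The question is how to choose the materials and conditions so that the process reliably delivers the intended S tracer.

Reporting one clean radioactive peak as pure S product could conceal nearly half R, because enantiomers coelute on an achiral column.

The R form arises when base removes the alpha proton and the flat enolate regains a proton on its other face. Neutral tosylate seems an answer, but ion exchange releases basic anions as tosylate binds to the resin. Bicarbonate conditioning raises the eluate's pH further than plain water does. An N-Boc methyl ester ends up close to racemic with either tosylate or hydroxide.

Since base persists, the proton itself must be harder to remove. Bulky groups probably shield it, and trityl should acidify it less than Boc. The steps follow from this.

1. Prefer an N-trityl tert-butyl ester, which can stay essentially enantiopure even with hydroxide. Expect a moderate loss with an N-Boc tert-butyl ester. If a methyl ester is required, validate N-trityl protection or esterification after labeling.
2. Rinse a 46 mg carbonate cartridge with 2 mL of water only.
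3. Screen any other conditioning on spare cartridges, comparing pH before and after passing 4 mg of tetrabutylammonium tosylate in 0.5 mL of water. Check labeling yield too if switching to a nonbasic counterion.
4. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the salt in 0.5 mL of methanol.
5. Evaporate for 5 minutes at 60 °C under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
6. Resolve a racemic standard by chiral HPLC. Calculate enantiomeric excess for precursor and product from peak areas as ee = 100 × (S − R)/(S + R).
7. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Treat a standard of known ee identically.
8. If the loss is large, revisit protection before elution.

Aqueous pH only hints at basicity in acetonitrile, conditioning's effect on ee is unestablished, and the precursor ranking is approximate, so let your own chiral measurements decide.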